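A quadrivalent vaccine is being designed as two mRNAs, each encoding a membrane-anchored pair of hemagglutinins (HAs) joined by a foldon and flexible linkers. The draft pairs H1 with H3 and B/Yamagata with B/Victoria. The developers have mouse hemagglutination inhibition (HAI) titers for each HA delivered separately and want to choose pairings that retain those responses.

The layout follows from how a titer arises.

HAI measures antibodies that block HA from binding red cells, and eliciting them depends largely on properly folded HA. Signal peptide cleavage frees the N-terminus of only the first antigen in a chain. The second stays tethered, whatever the linker length, foldon count or anchoring.

Influenza A HAs tolerate that second position, whereas B HA can lose immunogenicity there. A need for a free N-terminus is a plausible but untested explanation.

Each chain has one leading position, so pairing two B HAs forces one downstream. Two B HAs therefore call for two leading positions. Encode Victoria then H3 on one mRNA, and Yamagata then H1 on the other, with each B directly after its signal peptide. Any further antigen belongs downstream of the HAs.

Support comes only from mice and one Victoria strain, so confirm full-length expression and immunize alongside separately encoded HAs. Because titers come from twofold dilutions, take d as the fusion group's mean log2 titer minus the control's. Undoing the logarithm gives the geometric mean ratio, 2^d. Report it with a confidence interval for all four strains.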